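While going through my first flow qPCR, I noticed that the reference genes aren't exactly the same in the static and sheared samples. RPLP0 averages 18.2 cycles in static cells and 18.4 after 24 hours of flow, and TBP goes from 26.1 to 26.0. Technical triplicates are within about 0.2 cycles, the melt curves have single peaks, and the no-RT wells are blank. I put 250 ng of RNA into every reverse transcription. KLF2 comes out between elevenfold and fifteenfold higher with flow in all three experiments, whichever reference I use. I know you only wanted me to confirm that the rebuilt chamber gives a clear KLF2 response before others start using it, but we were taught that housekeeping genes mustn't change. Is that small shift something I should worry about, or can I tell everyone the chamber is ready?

You can tell everyone the chamber is ready. Shifts of 0.1 to 0.2 cycles are within your technical scatter, and this is what stable reference genes look like. Even a real 0.2 cycle shift would change your estimate by only about 15%, which is negligible beside an elevenfold to fifteenfold KLF2 induction in three experiments.

Normalize to the average Ct of RPLP0 and TBP, and share that result with the flow settings so that others have a benchmark for their own runs.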